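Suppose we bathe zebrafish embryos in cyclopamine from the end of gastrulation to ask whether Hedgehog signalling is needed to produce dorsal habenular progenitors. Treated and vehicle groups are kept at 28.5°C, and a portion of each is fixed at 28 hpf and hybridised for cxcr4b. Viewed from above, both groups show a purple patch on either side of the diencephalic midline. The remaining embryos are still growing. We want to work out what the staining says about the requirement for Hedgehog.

Most people would count embryos with two patches and conclude that Hedgehog is dispensable. To see why that fails, consider where the colour comes from:

Epithalamic signal = pineal projection neurons + left habenula + right habenula.

At 28 hpf, the first term already supplies a patch on each side. The second is a few cells or nothing, and the third is essentially zero. Removing both habenular terms therefore barely changes the picture. The procedure follows from making those terms large and reading them alone.

1. Wait until about 36 hpf, when they are normally substantial. This matters most. Require habenular cxcr4b in essentially all stage-matched vehicle siblings. The timing rests on few embryos, so let these controls verify it, and allow for any delay caused by the drug.
2. Remove the pineal term spatially. Collect dorsal confocal sections of fluorescent cxcr4b, HuC/D and nuclei. Trace the pineal anatomically, since both structures contain HuC/D-positive neurons, and score the left and right flanks individually.
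3. Test the consequence. Missing progenitors should mean missing neurons, so stain for brn3a at 48 hpf, disregarding the nearby tectum.
4. Resolve any partial loss. Total signal is cell number multiplied by signal per cell, so use the nuclei to tell a shrunken territory from a dimmer one. Inspect the upstream genes pax6a, neurog1 and neurod4 inside that territory, as their expression elsewhere would swamp a local change.
5. Check other explanations for a zero. Surviving retinal cxcr4b, tectal brn3a and pineal HuC/D argue against technical failure or a general block to neurogenesis, although the pineal may itself be affected.

If both habenular markers vanish, an early progenitor defect is supported, with specification, delay and death still to be distinguished. If only brn3a falls, suspect a later step. Neither outcome addresses the ventral habenula, which has separate progenitors. For now, we can report only preserved epithalamic expression, probably pineal.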